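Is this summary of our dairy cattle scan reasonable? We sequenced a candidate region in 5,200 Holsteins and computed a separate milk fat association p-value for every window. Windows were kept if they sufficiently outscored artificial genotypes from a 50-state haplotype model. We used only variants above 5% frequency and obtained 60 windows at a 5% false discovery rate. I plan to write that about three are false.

Data like yours arise because cattle inherit long haplotypes, so a window tested alone picks up signal from linked causal variants. The artificial genotypes, called knockoffs, must pick up that signal equally. Hidden Markov haplotype models may fall short here, and with marginal p-values they can exceed the target even with 50 states and only common variants.

Sequential regression knockoffs are the better starting point. After clustering tightly linked sites, predict each dosage from nearby correlated sites outside its cluster and their finished knockoffs, and add shuffled residuals. Build five sets jointly and calculate −log10(p) identically throughout, adjusting for ancestry components. Take each window's best score minus the median of the remainder. Accept real winners at or above the lowest margin where (1 + knockoff wins)/(5 × max(1, real wins)) ≤ 0.05, counting only wins reaching that margin.

Support for this comes from simulation, so test generator and score together on your herd's genotypes, using hundreds of invented traits with known causes. Until the average false fraction meets 5%, call that rate nominal and omit "about three."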